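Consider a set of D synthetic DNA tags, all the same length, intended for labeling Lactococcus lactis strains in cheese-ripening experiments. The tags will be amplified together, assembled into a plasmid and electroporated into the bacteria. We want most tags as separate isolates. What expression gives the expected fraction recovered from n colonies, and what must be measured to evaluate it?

Let tag i have amplicon frequency a_i and relative representation w_i after cloning. Its colony frequency is p_i = a_i w_i / Σ a_j w_j. With usable-clone fraction q, expected recovery is Σ[1 − (1 − q p_i)^n]/D. Substituting a_i assumes equal w. That fails for roughly 300-base pools ligated and heat-shocked into E. coli, overstating recovery by ten points to nearly half the pool. Tiny p_i also makes extra picks nearly useless. For Lactococcus the distortion is unestablished, so estimate p_i by sequencing plasmids from far more colonies than n, set unseen tags to zero, and choose n from that.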